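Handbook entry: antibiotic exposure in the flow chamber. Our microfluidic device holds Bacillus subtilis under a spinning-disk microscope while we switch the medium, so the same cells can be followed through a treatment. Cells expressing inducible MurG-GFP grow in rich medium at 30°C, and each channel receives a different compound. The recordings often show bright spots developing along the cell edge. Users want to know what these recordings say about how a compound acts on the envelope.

Follow the faint signal between the bright spots. Depolarization and lipid II binding both produce large foci, so tracking only those cannot separate the two. Depolarization clusters MreB, which is thought to gather some fluid membrane domains into patches, and MurG follows them without leaving the membrane.

1. Find doses that slow growth by 50–70% without lysis, because lysis obscures the patterns. Recheck them under flow.
2. Reserve channels for solvent, vancomycin, nisin and valinomycin. Start valinomycin near 10 µg/mL with 300 mM KCl, which it needs, and add a KCl-only channel.
3. Load cells at an OD600 near 0.3, since localization depends on growth phase. Choose an exposure that shows their many small foci.
4. Image at 10 and 30 minutes, dropping cells that lose phase density. Illuminate controls equally, so that bleaching is not mistaken for loss of foci.
5. Record large foci, small foci and cytosolic fluorescence separately, because this is what distinguishes the drugs. Small foci surviving beside large ones resemble valinomycin, though they become fewer with time. Their disappearance resembles vancomycin. Added cytosolic signal resembles nisin, which also forms pores.
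6. Stain parallel cells with DiIC12, which should cluster similarly if fluid domains are moving.
7. Test the potential with both DiSC3(5) and GFP-MinD. Compounds can interfere with the dye, and MinD responds to some drugs that do not depolarize.
8. Overlay two GFP-MreB frames taken 30 seconds apart. Complete overlap indicates arrested wall synthesis, while movement continues under valinomycin. Judge only unclustered, membrane-bound MreB, since drug-induced clusters can be static anyway.

Base the mechanism on steps 7 and 8, which are more specific. The MurG patterns are qualitative and rest on one drug per class, so confirm that your reference channels reproduce them in the device.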